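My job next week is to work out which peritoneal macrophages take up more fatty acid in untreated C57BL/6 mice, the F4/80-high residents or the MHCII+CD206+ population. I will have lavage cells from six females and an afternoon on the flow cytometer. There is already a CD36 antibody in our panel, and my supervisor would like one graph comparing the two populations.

The usual shortcut is to stain CD36 on ice and choose the brighter population, but that would give me the wrong winner. Residents carry more surface CD36, whereas MHCII+CD206+ cells take up more BODIPY C16 ex vivo. I will go straight to that fluorescent fatty acid, giving it at 5 µM in RPMI with 0.5 mM BSA for 20 minutes at 37 °C. Then I will wash cold, stain the subset markers and acquire at once. My graph will show each population's signal minus its own dye-free background, paired by mouse.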